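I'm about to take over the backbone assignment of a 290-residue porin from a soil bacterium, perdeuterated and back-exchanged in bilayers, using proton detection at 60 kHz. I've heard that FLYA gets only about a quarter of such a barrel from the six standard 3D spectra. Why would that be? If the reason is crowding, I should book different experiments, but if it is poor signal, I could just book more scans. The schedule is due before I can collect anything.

The cause hasn't been pinned down. Overlap and similar shifts might leave several possible neighbors for each residue. Alternatively, weak or absent peaks might be the limit, and then averaging the weakest standard spectra for longer could do as well as new experiments. I can't choose on the basis of a mechanism.

I can choose by what is known to help. Adding the 4D pair, (H)COCANH and (H)(CO)CACONH, roughly doubles confident coverage to about half the sequence. So does adding the 3D pair, (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. Going beyond one pair buys only another 5–10% of the sequence, and good resolution is no reason to skip it.

With data in hand, I would look at the gaps in a first FLYA run. Competing neighbors would send me to the pair, while faint linking peaks would make me try for more sensitivity first. My deadline rules that out.

I'll therefore book the six plus both nitrogen-linking spectra, which keeps all my processing in 3D, and then check FLYA's confident stretches against the spectra by hand.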